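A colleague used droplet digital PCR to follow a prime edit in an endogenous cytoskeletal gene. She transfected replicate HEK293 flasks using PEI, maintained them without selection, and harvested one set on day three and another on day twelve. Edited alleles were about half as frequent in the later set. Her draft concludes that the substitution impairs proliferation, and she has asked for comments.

That conclusion is premature, because neutral edits can also dwindle after PEI delivery, whatever instrument counts them. The likely, though unproven, reason is injury to the most heavily transfected cells. She should sort single cells, genotype the recovered clones, and mix several edited clones 1:1 with unedited clones and, separately, parental cells. If droplet counts taken every three days hold steady for twelve days, delivery is the better explanation. To retain more edits, she can use a milder reagent or integrate a selectable editor, choosing CAG over CMV and confirming expression before doubting her guide.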